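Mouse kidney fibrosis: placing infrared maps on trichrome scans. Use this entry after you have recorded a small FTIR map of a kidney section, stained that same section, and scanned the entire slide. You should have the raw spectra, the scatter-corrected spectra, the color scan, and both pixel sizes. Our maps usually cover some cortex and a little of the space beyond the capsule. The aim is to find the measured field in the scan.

1. Label background 0 in both images. Threshold integrated raw absorbance, because scatter correction makes empty pixels look absorbing. In the scan, subtract the glass color in optical density space and mark near-white pixels.

2. Match pixel sizes, then run k-means on the tissue, with eight spectral and ten stain clusters, to obtain labels for comparison.

3. At each position, compute mutual information (MI), including background. Do not rank by this alone. MI ignores what labels mean, so it credits cortex lying on glass and can prefer a wrong, partly empty window.

4. Rank by restricted mutual information, MI + m·log(1−α) + b·log(1 + αm/b), starting at α = 0.25. The fraction b is background in both images, and m is background in only one. Keep one logarithm base, and drop the last term if b = 0. This is the essential step, because it penalizes tissue paired with background while letting tissue clusters pair freely.

5. Confirm that glomeruli overlap, m is small, and the position survives changes in α and cluster counts, since the method's evidence comes from other organs.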